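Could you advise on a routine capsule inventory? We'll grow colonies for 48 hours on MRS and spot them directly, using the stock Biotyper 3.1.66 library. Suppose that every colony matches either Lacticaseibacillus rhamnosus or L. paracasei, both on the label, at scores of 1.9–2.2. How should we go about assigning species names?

You'd be choosing among close relatives by best match, which can mislead, probably because similar profiles let an imperfect spectrum fit a neighbour's entry. Whether that matters depends on the name returned as well as the score.

On this library, directly spotted L. rhamnosus sometimes misses its own thirteen references and appears as L. zeae or L. casei. An L. zeae call at 1.7–2.0 therefore most likely means L. rhamnosus, and would need that PCR first.

But the known error runs one way. Calls of L. rhamnosus and L. paracasei are dependable under your conditions, and those are the only two you describe. Enter the names as reported, each with its score and the library version. Your inventory needs no added PCR.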